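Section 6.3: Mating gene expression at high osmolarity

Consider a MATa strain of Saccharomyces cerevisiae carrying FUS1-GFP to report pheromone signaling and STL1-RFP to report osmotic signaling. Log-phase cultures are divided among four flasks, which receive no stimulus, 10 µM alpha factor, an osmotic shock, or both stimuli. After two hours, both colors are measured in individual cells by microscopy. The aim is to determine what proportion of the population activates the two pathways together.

The shock should be delivered with 0.75 M KCl. The customary alternative, 1 M sorbitol, kills around a third of pheromone-treated cells over this period, roughly five times the loss expected with the salt. Because dead cells can emit red fluorescence, they inflate the apparent STL1-only class. A healthy sorbitol-only flask offers no assurance, since the hazard lies in the combination. Stain samples from all four flasks with 0.01% methylene blue, count several hundred cells each, and divide blue cells by the total. Restrict fluorescence scoring to living cells. Losses may vary by strain and must be measured.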